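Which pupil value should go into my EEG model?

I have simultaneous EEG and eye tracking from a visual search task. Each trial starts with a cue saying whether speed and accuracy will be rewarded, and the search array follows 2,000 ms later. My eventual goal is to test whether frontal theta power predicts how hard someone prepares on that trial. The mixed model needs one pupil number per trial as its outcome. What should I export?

That constant 2,000 ms gap is what matters. Your participants can anticipate the array and will probably ramp up just before it. Since the pupil trails behind, it may be widening quickly while hardly any larger yet. Export mean size minus a pre-cue baseline and you risk modelling mostly drift and cue response, then dismissing theta unfairly.

Export a dilation slope. For each cleaned trial, keep samples from about −0.7 to +0.3 seconds relative to the array and run `coef(lm(pupil ~ time))[2]` in R. Those early post-array samples still mainly reflect preparation, but cut at +0.2 if the array could cause a light reflex. Then predict that slope from theta and reward, with participant random effects.

Choose the exact start from the grand average's last upswing before looking at either predictor. Support for this window is limited and comes from condition averages, so single trials need a reliability check. Inspect individual fits, and see whether odd and even trials give similar theta coefficients. Also vary the window modestly and run size as a secondary outcome.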